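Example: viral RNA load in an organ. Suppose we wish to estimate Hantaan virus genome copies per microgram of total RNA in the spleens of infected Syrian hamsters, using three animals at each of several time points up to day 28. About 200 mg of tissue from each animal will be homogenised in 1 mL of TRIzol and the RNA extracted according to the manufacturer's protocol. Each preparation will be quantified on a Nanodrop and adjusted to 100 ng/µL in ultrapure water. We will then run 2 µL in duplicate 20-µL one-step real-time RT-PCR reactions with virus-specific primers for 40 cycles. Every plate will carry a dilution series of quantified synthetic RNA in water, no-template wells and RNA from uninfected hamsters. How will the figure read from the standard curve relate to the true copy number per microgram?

TRIzol denatures proteins and separates RNA from most of the DNA, and a standard curve converts threshold cycle into copies provided that samples and standards are reverse transcribed and amplified with similar efficiency. Each reaction here receives 200 ng of RNA, so copies per reaction are multiplied by five to give copies per microgram.

The tissue load is about twice the recommended maximum, which could reduce yield and carry over inhibitors that the standards in water do not encounter. However, lost yield affects viral and host RNA alike and cancels when we normalise. Spleen is also rich in RNA, yielding roughly hundreds of micrograms from this much tissue. Reaching 100 ng/µL therefore means diluting the extract to a few millilitres, followed by another tenfold dilution in the reaction, leaving little inhibitor. Residual DNA would inflate the Nanodrop reading only modestly.

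For samples within the range of the standards, the figure should be a fair estimate of the true copy number, to within roughly twofold, which is ample for following changes over orders of magnitude.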